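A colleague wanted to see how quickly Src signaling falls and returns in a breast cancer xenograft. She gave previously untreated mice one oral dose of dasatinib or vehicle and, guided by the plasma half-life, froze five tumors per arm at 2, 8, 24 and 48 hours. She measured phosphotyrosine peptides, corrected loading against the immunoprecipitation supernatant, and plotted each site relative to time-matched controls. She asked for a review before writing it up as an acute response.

The question for the reviewer is whether plasma kinetics were a reasonable guide to the schedule. They can mislead after weeks of dasatinib, when Src family kinases, their substrates and other targets may remain less phosphorylated for one to three weeks. In that setting, a two-day window could end well before recovery, and later tumors would be worth profiling.

These mice received one dose and had no earlier exposure. There was no prolonged course to leave such a footprint, so sampling over hours is appropriate, and her analysis should go ahead as it stands.

She should report log2(treated intensity / mean vehicle intensity) for each site at each time, with Benjamini–Hochberg correction of the tests. An early fall in Src family sites together with substrates such as CDCP1 can be read as acute inhibition. A return toward zero can be read as recovery, with confidence intervals showing how complete it is. Her loading correction is sound because it preserves a broad decrease. She has no reason to add collections weeks later, and her conclusion is already properly confined to the acute response.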